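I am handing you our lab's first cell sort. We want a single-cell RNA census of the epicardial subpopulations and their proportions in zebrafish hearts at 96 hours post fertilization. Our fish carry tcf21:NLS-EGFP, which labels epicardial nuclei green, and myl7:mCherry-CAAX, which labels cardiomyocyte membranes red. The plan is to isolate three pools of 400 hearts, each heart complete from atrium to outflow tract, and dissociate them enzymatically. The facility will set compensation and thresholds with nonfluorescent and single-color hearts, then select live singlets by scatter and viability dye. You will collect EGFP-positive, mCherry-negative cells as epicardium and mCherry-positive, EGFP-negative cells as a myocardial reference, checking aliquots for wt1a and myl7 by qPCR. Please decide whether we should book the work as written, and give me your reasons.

A census requires every epicardial subpopulation to have a similar chance of entering the collection tube. The proposed gate assumes that epicardial cells are green and remain free of red after dissociation. Neither property has been measured here.

Spectral spillover and autofluorescence are covered by the facility's controls, and ordinary doublets are largely removed by singlet gating. Membrane fragments are different. Epicardium lies against cardiomyocytes whose membranes carry mCherry, so digestion could leave red debris on live single epicardial cells. Single-color hearts cannot reveal the resulting double positives. Moreover, as a matter of known anatomy, the bulbus of the outflow tract largely lacks myocardium. Its covering cells would tend to pass the gate while chamber epicardium was preferentially rejected, distorting the proportions.

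The green requirement is more fundamental. Background knowledge of developing epicardium indicates that tcf21, tbx18 and wt1 expression overlap incompletely. Cells covering the outflow tract also have a different environment and partly different origin, making a tcf21-low population plausible in these complete hearts. Persistent EGFP could retain cells that recently switched tcf21 off, but could not label those that never expressed it. Incomplete coverage therefore seems more likely than uniform labeling, although its extent is uncertain.

The qPCR would not expose either loss. A fraction rich in wt1a and poor in myl7 can be pure while lacking an entire subpopulation, and three pools would reproduce the same omission. The myocardial reference would not recover the missing cells, since both double negatives and double positives are discarded.

The risk to the census is substantial enough that the work should not be booked as written. Book a revised sort that retains all EGFP-positive live singlets regardless of red signal, and also sequences the double-negative fraction. Epicardium can then be identified by its overall transcriptional profile, with proportions weighted by each gate's share of the sorted cells.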